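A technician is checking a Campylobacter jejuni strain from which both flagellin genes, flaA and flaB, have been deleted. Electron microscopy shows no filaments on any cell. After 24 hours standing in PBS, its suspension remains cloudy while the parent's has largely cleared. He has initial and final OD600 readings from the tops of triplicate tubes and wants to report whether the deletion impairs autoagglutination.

Readings like these arise because flagella help cells clump and sink, leaving the upper liquid clearer.

Question 1. When can PBS mislead?

Answer. It can make partly impaired flagella seem normal. Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours, is then worth trying.

Question 2. Does that concern apply here?

Answer. No. This strain has no filaments at all, and PBS generally detects complete loss well.

Question 3. What should he do?

Answer. He should calculate 100 × (initial OD − final OD) / initial OD for each existing tube, compare the strains, and report impaired autoagglutination in PBS.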